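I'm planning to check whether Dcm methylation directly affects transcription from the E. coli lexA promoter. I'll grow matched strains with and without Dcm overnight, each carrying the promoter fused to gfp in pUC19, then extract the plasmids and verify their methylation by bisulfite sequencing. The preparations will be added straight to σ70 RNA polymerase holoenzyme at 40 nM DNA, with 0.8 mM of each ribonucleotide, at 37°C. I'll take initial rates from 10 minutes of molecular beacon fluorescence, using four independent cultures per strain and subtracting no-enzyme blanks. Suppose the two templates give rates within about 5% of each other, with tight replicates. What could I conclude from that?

With purified polymerase and verified methylation, your comparison removes most of the indirect effects that losing Dcm could have in a cell. Initial rates from four independent preparations, with tight replicates, should also reveal any substantial change in output.

Plasmids taken straight from different strains could differ in supercoiling, which affects transcription. That would mainly complicate a positive result. To produce your null result, a topology difference would have to oppose a real methylation effect and cancel it almost exactly, consistently across cultures. That is an unlikely coincidence for matched strains grown in the same way, so I would take the agreement at face value.

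You could conclude that Dcm methylation has little or no direct effect on basal σ70 transcription from this lexA construct under your conditions. Report the ratio of rates with its confidence interval, which sets the largest effect you could have missed. Because the reaction contains no LexA or other regulators, the conclusion applies to transcription by polymerase alone and leaves effects on repression open.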